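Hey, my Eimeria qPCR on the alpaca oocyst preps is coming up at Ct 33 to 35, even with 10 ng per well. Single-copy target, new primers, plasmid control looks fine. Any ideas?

Most likely very little of that DNA is Eimeria, since 10 ng of pure parasite should give a Ct in the low twenties.

1. The oocysts may be unbroken or scarce, leaving mostly faecal DNA. Count them, bleach and wash, then bead beat until microscopy shows breakage. E. macusaniensis is especially thick-walled.
2. Inhibitors may be carrying over. Run a 1:10 dilution and spike plasmid into the neat extract. If dilution brings the Ct earlier or the spike is delayed, repurify.
3. The primers may mismatch your species, which the plasmid won't reveal. If a published Eimeria 18S assay comes up far earlier than copy number explains, sequence your target and redesign.

Check the no-template control and melt curve or gel too, as such late signals can be primer dimer.

If the oocysts are fresh, retest some after two to five weeks in 2% dichromate at room temperature. Faecal DNA may decay meanwhile, though that alone is unlikely to close your gap.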